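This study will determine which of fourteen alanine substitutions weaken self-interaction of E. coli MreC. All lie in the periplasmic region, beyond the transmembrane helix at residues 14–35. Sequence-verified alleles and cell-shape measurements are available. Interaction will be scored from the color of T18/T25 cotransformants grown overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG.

A quick screen of full-length fusions could label all fourteen substitutions harmless, because anchored MreC can remain strongly positive despite a damaged interface.

**Primary comparison.** Calls will therefore come from MreC residues 33–367, tagged N-terminally and retained in the cytoplasm by omitting any signal peptide. Both fusions will carry the substitution. Scoring will proceed only if the wild-type domain is strongly positive relative to empty vectors.

**Decision rules.** A mutant paler than wild type on the same plate will be classed as weakened if immunoblots show comparable protein. Degraded fusions will be unclassified. Full-length results will be reported alongside but will never reverse a call. Function will be judged separately, as weakening can accompany activation or inactivation.

**Validation.** Since the assay is qualitative and lightly validated, representatives of both outcomes will undergo full-length crosslinking. Otherwise cysteine-free variants will carry one interface cysteine within about 8 Å of its counterpart, or a distant control cysteine, and must retain their phenotypes. Cells will receive 200 µM bismaleimidoethane for 15 minutes on ice before quenching and comparison of dimer bands.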